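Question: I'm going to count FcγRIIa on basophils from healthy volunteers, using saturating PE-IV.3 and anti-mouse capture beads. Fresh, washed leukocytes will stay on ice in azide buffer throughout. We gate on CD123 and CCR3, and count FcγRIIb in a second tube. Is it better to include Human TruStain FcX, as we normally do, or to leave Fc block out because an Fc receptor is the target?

Best answer: People usually worry that antibodies will trigger receptor internalisation, but ice and azide should take care of that.

What catches my eye is that both options rely on a saturating antibody to tell two very similar proteins apart. When its binding site recognises both, however unequally, a high dose can label both. Suppressing attachment through the antibody's tail leaves that recognition in place.

In your tubes, IV.3 can bind FcγRIIb in addition to IIa, with or without Fc block. Basophils have around ten times more IIb, so labelling even a small share would inflate the count badly. You would overstate their activating receptor either way, and diluting IV.3 would merely leave some IIa uncounted.

Take your first option. TruStain FcX limits Fc-mediated binding and has been found to preserve specific Fcγ receptor detection, though you should compare with and without it once. Then add a specific block to every IIa measurement tube: unlabeled 2B6, in its aglycosylated N297Q version, at 10 µg/mL for about 15 minutes. Don't wash. Add IV.3 and your gating antibodies for about 20 minutes, and wash cold. Your IIb tube must not receive this block.

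Not every lab sees the same cross-reactivity, so run an extra tube without 2B6 and include B cell and monocyte markers. Blocking should take B cells to about background and leave monocytes where they were. If the B cells are still stained, increase the 2B6.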